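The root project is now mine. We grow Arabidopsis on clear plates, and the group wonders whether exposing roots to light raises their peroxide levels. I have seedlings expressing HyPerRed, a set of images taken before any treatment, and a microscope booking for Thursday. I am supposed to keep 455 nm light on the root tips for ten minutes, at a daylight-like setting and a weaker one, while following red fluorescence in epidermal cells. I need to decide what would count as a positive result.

I was about to write "the roots get brighter," but the stimulus also hits the probe. HyPerRed bleaches in blue light despite emitting red. Its gain from oxidation stops at around double, whereas the losses continue. A positive experiment could therefore show a couple of level minutes and then a downward slope, steepest at the daylight setting. I am borrowing that shape from sparse yeast evidence, so I must measure it in roots.

What counts is whether the sensor loses less than a probe that cannot sense peroxide. I therefore need C199S seedlings, imaged on the same schedule at both settings, even if that means moving Thursday's booking.

For each cell I will compute f = median fluorescence/pre-light median, followed by R = f_sensor/mean(f_C199S) at the matching time and intensity. If the sensor kept 0.65 of its signal and the control kept 0.50, R would be 1.3, a positive result despite the dimming. This assumes equal bleaching and gives no concentration.

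I will also add peroxide under minimal light to confirm that only the active probe responds.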